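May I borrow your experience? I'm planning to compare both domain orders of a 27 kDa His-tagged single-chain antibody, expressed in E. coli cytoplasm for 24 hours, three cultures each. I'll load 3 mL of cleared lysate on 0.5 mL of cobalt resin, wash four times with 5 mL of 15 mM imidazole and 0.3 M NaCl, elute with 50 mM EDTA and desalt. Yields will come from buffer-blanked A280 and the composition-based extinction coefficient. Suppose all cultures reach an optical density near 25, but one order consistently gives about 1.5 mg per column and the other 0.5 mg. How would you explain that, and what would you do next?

Your two constructs have essentially the same mass and extinction coefficient, and the cultures reach the same density, so with equal lysis the question is whether the gap arises in the cells or during purification.

Cobalt stripped by EDTA could add some absorbance, but desalting removes the small complex, and any carryover should be similar for both. With an extinction of roughly 1.8 per mg/mL, your 1 mg gap is nearly two absorbance units in 1 mL, far more than residual cobalt should contribute.

Unequal capture is more plausible, since domain order could alter tag exposure and you wash with 40 bed volumes. However, the poorer construct would have to lose about two thirds of its protein. A terminal His tag usually withstands 15 mM imidazole, so I would rank this second. The resin should hold a few milligrams, and saturation would only narrow the difference.

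Most likely, one order really gives about three times as much soluble, recoverable protein. Order changes the sequence at the start of translation, as well as folding and domain pairing, which are precarious in the cytoplasm, where disulfides form poorly unless the strain is engineered for it.

Next, run biomass-matched total, soluble, pellet, flow-through, wash and eluate fractions on a gel. Less total product points to synthesis or degradation, more in the pellet to aggregation, and product in the flow-through or washes to capture. Then compare monomer content by size exclusion and antigen binding per milligram, and take the 1.5 mg order forward if those hold up.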